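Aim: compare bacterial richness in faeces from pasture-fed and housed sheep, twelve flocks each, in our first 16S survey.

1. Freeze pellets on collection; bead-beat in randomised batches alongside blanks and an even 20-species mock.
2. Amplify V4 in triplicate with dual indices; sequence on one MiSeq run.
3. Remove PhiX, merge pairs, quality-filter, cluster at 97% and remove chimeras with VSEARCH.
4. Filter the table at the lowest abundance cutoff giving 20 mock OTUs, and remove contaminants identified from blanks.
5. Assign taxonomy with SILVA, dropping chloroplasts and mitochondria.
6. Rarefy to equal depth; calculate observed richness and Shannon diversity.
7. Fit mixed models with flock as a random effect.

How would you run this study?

Richness depends heavily on rare organisms, so the steps that add or remove rare sequences matter most. Reagent contamination should be minor in material as dense in bacteria as faeces, and the blanks cover it. Randomised bead-beating keeps extraction batches from tracking husbandry, rarefaction addresses unequal depth, and the flock effect respects the sampling structure. Clustering at 97% merges close relatives, but still gives a defensible measure of richness.

The abundance cutoff is harder to justify. Each mock species makes up nominally 5% of its community, so the threshold can rise until the most abundant artefact disappears without endangering any true member. Sheep faeces contain hundreds to thousands of OTUs, most of them very rare. As a rough illustration, if a stubborn chimera pushed the cutoff to 0.1%, the mock would look perfect while most genuine faecal OTUs could be discarded. The mock has no rare members with which to reveal that loss. Nor is twenty necessarily the correct count, since related species can merge in V4.

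Applying the same cutoff to both groups does not make it harmless. If pasture supports a longer tail of rare taxa, those samples will lose more, and a real difference could shrink, vanish or reverse. Shannon diversity would suffer less, but rarefying afterwards cannot restore what was deleted.

The study should therefore run with one change, in step 4. Replace the mock-tuned cutoff with a minimal filter fixed in advance, such as removing sequences seen only once across the run, while keeping the blank-based contaminant removal and using the mock only to check recovery and error. Some spurious OTUs will remain, so richness will be comparative rather than absolute. The original cutoff is very likely to remove real diversity, although how far it would distort the group difference is uncertain.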